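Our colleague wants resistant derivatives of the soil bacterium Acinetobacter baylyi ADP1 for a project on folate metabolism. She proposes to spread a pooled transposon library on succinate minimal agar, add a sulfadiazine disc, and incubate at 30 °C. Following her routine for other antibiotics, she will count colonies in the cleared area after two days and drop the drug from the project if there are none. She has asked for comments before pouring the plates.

Sulfonamide-resistant colonies are slow to emerge inside inhibition zones when laboratory E. coli is screened with sulfacetamide or sulfamethoxazole on supplemented M63 at 37 °C. A week's incubation recovers them, though that practice was not established by direct comparison with shorter waits. Her organism, drug and conditions fall outside this experience, but a similar lag could make her abandon a useful screen.

I recommend that she establish the timing first. She should prepare three library plates and three parent-only plates with matching lawns and layouts, and keep them from drying. At 48 hours she should mark each zone edge, then photograph the plates and count within that line daily through day seven.

If the library gains late colonies well beyond the controls, she should score once the excess stops rising and validate the late hits. That would reveal a delay without explaining it. If colonies come early and no later excess develops, her two-day routine stands. If both sets stay empty or become overgrown, slow mutants remain possible. She should replace the two-day stopping rule with this time course.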